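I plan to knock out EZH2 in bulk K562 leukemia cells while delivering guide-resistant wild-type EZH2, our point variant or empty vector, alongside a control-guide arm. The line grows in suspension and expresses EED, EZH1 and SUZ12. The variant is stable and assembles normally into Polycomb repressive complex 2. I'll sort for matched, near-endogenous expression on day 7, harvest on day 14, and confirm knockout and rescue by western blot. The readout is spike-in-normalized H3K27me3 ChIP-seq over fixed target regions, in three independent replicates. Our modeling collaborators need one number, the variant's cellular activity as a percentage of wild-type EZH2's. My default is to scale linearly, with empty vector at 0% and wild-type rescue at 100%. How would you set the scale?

The signal starts with a catalytic subunit joining EED and SUZ12, so I need to know what occupies those partners in each arm. With wild-type rescue, it should be mostly EZH2. With empty vector, EZH1 has freer access to them and can maintain some H3K27me3. The variant is stable and assembles normally, so it should compete with EZH1 whether or not it methylates anything. It could also displace endogenous EZH2 in cells that escaped knockout.

That means the background I would subtract using empty vector may not exist in the variant arm. Suppose wild type gives 100 units, empty vector 30 and an inactive but assembling protein 10. A variant giving 28 would score about −3% on the default scale, despite restoring 20% of the range above the inactive protein. I don't know the real gap, but neither matched expression nor a western blot excludes it, and the control guide doesn't measure it.

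Once deposited, the mark is removed by demethylation and histone turnover, or diluted by replication. Even seven divisions would leave under 1% of the original histones, so inherited signal should be minor by day 14 in growing K562 cells. Target regions can also saturate, letting a slower enzyme approach wild-type levels. I can therefore scale the mark restored, but can't read it as a catalytic rate.

At the readout, the spike-in preserves global differences, and fixed regions keep the comparison consistent. Neither corrects a misplaced zero, and that error could turn a partly active variant into an apparently dead one.

I would add one arm expressing guide-resistant, catalytically dead EZH2 that still assembles normally, sorted to the same expression, and use it as 0%, with wild-type rescue as 100%. Empty vector stays as a knockout comparison. For each replicate I would calculate 100 × (variant − dead) / (wild type − dead), then give the modelers the mean and its uncertainty, labeled as the percentage of wild-type H3K27me3 restoration.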